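In a droplet of dilute p53 protein, the dye thioflavin T may vastly outnumber the protein at customary concentrations. It is there to make aggregates visible, but at that excess fewer form, possibly because it binds the intermediates. The observer underestimates the protein's tendency to clump.

Stimulating cultured heart cells at a fixed rhythm can also hide something. Lines whose electrical beats differ in duration when left alone may look alike when paced, probably because each pulse cuts short a voltage drift that distinguishes them.

These cases share a pattern: a step taken to measure a trait also diminishes it.

**Exercise**

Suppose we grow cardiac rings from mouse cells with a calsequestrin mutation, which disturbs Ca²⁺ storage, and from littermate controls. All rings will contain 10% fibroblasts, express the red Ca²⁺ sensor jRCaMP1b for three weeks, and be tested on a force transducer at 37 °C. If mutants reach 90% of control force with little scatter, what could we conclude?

**Solution**

Every ring contains a tool that interacts with the disturbed process. Such a tool can shift groups unequally, and do so reproducibly, so small scatter offers no protection.

The sensor corresponds to the dye, binding its target throughout the experiment. The two genotypes correspond to the paced lines, whose difference may be compressed. We could conclude only that the deficit is 10% in sensor-expressing rings. Calling the mutation mild would be premature.

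In phospholamban-mutant heart tissue, sustained GCaMP6f can act as a partial treatment, strengthening mutants, probably through Ca²⁺ buffering, while slightly weakening controls. Another sensor and mutation might show no bias or the reverse, so test it. Prepare untransduced, empty-vector and sensor rings, about eight per arm per genotype. Calculate mutant force divided by control force in each arm. Divide the sensor ratio by the empty-vector ratio, and read a value convincingly above one as masking. Report the mutation's cost as one minus the untransduced ratio.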